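Dear student,

Seeing yeast fail to grow on guanidine at room temperature, a hasty reader would decide that they need Hsp104, the chaperone it inhibits. They don't. The drug has a separate toxicity in the cold, possibly involving sterol synthesis. An inhibitor's label tells you only one of the things it does.

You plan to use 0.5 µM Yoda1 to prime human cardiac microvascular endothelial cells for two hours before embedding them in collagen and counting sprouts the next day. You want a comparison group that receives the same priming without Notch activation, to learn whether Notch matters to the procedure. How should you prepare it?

That group must differ in just one respect, or the blocker's other effects will be charged to its target. Notch is your Hsp104, and weakened calcium entry your hidden toxicity: less thoroughly primed cells might sprout differently, and you would blame Notch.

Adding the usual 10 µM DAPT with Yoda1 costs these cells around 30% of their calcium entry, so a modest sprouting deficit would not establish Notch's involvement. Prepare a group with the ADAM10 inhibitor GI254023X at 5 µM, which suppresses Notch1 cleavage without noticeably affecting entry. Check calcium by fura-2 with each inhibitor you use, and cleavage at 30 minutes. Because ADAM10 has other substrates, confirm any sprouting difference by NOTCH1 knockdown, measuring calcium entry there too.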